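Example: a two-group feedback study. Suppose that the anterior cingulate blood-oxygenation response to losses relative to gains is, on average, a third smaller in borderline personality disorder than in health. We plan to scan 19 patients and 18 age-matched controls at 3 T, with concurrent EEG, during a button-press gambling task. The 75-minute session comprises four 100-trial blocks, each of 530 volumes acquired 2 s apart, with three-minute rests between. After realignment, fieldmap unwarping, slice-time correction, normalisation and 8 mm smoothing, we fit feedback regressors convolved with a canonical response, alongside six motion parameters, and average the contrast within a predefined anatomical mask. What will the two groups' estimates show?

The patients' mean loss-minus-gain estimate should be roughly two-thirds of the controls', although individuals will overlap and samples this small may not reach significance. We might wonder about abrupt head movements over 75 minutes, which realignment and six motion parameters do not fully correct. To bias this contrast, however, they would have to spoil much of the data or follow losses and gains differently. Each person supplies 400 trials across 2,120 volumes, with rests, and both outcomes follow the same kind of button press. Occasional jolts therefore mostly add a little noise, even if patients move somewhat more. The weaker cingulate response in patients remains the expected result.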